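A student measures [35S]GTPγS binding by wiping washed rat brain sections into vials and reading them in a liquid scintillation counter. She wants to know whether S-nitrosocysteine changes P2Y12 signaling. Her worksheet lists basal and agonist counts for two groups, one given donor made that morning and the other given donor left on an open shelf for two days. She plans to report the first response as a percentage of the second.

Her percentage could show enhancement where the true effect is inhibition, because the shelf solution may suppress signaling more strongly than fresh donor does.

**Question 1. Why might her reference be misleading?**

S-nitrosocysteine exposed to light and air for two days can nearly wipe out receptor-stimulated binding in brain sections. Fresh donor is selective, increasing muscarinic responses while decreasing P2Y12 and lysophosphatidic acid responses. Decomposition products are probably responsible, though none has been identified as the cause. Counting the sections instead of imaging them does not remove the problem, since both instruments report the same bound radioligand.

**Question 2. How should she repeat the experiment?**

She should combine equal volumes of 100 mM cysteine, 100 mM sodium nitrite and 150 mM HCl, wait ten minutes in the dark, and neutralize with 1.5 volumes of 100 mM NaOH. After checking concentration near 335 nm, she should use it immediately at 0.5–1 mM. Treatment lasts an hour during GDP loading, away from light, with 1 mM EDTA and without dithiothreitol.

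Above all, she needs untreated and pH-matched vehicle groups, with shelf solution tested as another treatment. Every group needs basal counts and several agonists, including one for adenosine A1, which fresh donor largely spares. Each result is 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal). If shelf solution removes every response, it fails as a control. If it proves inactive, she may keep it. This check matters because the evidence is qualitative and does not extend to other donors or storage conditions.

**Question 3. What would support S-nitrosylation?**

The fresh-donor effect should disappear when 1 mM dithiothreitol or reduced glutathione is present during labeling. A second fresh donor, such as S-nitrosoglutathione, should reproduce it, whereas nitroprusside and 8-bromo-cGMP should not. Even then, she cannot exclude S-thiolation.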